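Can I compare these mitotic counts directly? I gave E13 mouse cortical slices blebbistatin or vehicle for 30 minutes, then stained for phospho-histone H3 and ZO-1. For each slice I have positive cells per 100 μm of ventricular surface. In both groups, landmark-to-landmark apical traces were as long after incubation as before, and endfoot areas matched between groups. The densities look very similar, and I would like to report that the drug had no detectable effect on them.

**Best answer:** Yes, compare them as they stand.

Counts per unit length become misleading when a treatment changes the length of the surface. Brief nocodazole exposure, for instance, can thin the cerebral wall and stretch its apical edge about 1.2–1.3-fold. That takes roughly a fifth off the density with no loss of mitotic cells, so you would have to multiply by the measured expansion before interpreting it. Reports vary between labs, which is why the dimensions are worth checking in each preparation.

Your traces already provide that check. The surface kept its length, and the matching endfoot areas argue against spreading outside the section plane. There is nothing to correct.

Calculate 100 × count / traced length in μm for each slice, average slices from the same embryo within each condition, and compare conditions with embryos as your replicates. Give the difference with its confidence interval so readers can see how large an effect remains possible. If that interval includes zero, "no detectable change in apical mitotic density at 30 minutes" is a fair description.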